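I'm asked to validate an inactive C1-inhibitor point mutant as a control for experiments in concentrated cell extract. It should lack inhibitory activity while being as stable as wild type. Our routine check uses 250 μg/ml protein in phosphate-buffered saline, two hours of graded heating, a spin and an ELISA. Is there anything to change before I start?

I'd be certifying a change as harmless on its own, then using it in a mixture. Effects that depend on a second ingredient slip through controls like that. In bacteria with a muconate sensor, quinate alone gives no signal, yet it amplifies the response to benzoate, possibly by regulatory crosstalk. Single-compound controls never reveal it.

My mutation could be the quinate, with the extract's abundant macromolecules as its partner. If the control aggregates there, I might credit inhibitory activity for differences really caused by losing soluble protein.

The routine needs another arm, because normal heat stability in buffer can conceal a C1-inhibitor defect that appears in 30% Ficoll, probably from crowding. I can't tell whether this mutant has one without looking. Using a positive-displacement pipette, I'll add three volumes of 40% Ficoll or plain buffer to each 1 mg/ml protein, heat all four sets together in triplicate, and require comparable mutant and wild-type midpoints within each medium.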